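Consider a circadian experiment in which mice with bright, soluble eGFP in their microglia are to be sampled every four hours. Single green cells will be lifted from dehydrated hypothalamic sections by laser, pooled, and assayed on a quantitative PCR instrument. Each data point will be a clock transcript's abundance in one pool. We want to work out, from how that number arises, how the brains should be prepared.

Each measurement requires both a recognizable cell and recoverable RNA. Plain freezing protects RNA but usually leaves eGFP faint. Aldehydes retain eGFP by crosslinking, which compromises RNA recovery. We therefore need preservation without crosslinks.

Sucrose provides this, although its mechanism is unproven. Perfuse with phosphate-buffered saline, then buffered 20% sucrose, immerse overnight in 30%, and freeze unfixed. Bright cells remain recognizable after ethanol and xylene, and RNA integrity numbers can exceed 8. Verify both requirements by inspecting a fully dried pilot section and assaying the tissue remaining after capture.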